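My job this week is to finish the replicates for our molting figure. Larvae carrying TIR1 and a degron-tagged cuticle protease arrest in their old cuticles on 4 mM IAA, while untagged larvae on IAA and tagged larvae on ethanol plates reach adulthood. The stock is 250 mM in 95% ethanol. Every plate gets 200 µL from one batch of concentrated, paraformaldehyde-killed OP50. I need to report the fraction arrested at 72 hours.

The usual design compares IAA with ethanol alone, and its weakness at 4 mM is that bacteria grow poorly on the auxin plates. Hungry larvae can then be mistaken for depleted ones. NAA from ethanol probably wouldn't cure that, which is why I would consider water-dissolved K-NAA if I were growing lawns on these plates.

But our bacteria are already dead, and every plate receives the same amount. There is no growth for IAA to inhibit. Nor am I trying to interpret a faint or missing phenotype, which would make me want a second auxin. I'll keep the protocol.

I'll add 16 mL of stock per liter of cooled agar, and 16 mL of 95% ethanol per liter for the controls, giving 1.52% in each. Synchronized tagged and untagged larvae will go onto both kinds of plate in similar numbers, few enough that the food lasts. At 72 hours I'll divide arrested animals by total animals for each plate. The legend will state the auxin, dose, solvent and food.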